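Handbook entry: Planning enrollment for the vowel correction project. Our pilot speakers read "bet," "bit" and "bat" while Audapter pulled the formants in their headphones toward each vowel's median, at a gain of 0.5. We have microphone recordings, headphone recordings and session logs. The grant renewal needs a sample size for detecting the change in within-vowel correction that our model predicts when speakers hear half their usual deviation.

The usual calculation takes gain 0.5 to mean halved deviation, which probably overstates the effect and leaves the project underpowered.

1. Track both recordings independently offline, because logs show only requested shifts.
2. For each speaker, divide mean heard by mean produced F1–F2 distance from the baseline median, in cents. This captures processing errors, which can rival natural deviations.
3. Pilot gain 0, since even that may leave about half. Implementations may differ, so raise it only if your ratio is clearly below 0.5.
4. Calculate enrollment from the measured ratio, because speakers respond to what is delivered.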